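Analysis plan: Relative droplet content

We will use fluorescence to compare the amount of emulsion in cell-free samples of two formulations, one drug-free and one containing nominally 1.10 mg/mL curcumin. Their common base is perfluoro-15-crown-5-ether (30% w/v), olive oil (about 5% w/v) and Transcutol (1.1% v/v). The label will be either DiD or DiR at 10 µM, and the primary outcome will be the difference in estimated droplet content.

Signal may misrepresent content, because DiD can be dimmer in curcumin emulsions despite the distant spectral peaks. DiR retains comparable brightness. Since support for this contrast is slim, we will prepare loaded and drug-free batches in duplicate, on one day from one dye stock, and store them identically. We will read them together, undiluted and in twofold aqueous dilutions to 1:16. Both dyes fade at 37 °C, so heat stability will be assessed separately against 4 °C controls. We will use DiR, sharing a calibration only if the loaded/drug-free ratio equals 1 within batch variation.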